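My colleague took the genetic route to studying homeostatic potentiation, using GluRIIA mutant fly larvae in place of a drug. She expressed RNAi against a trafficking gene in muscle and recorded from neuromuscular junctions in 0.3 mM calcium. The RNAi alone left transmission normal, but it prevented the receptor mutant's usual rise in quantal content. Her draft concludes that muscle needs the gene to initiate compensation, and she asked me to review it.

Most people would first try a second RNAi line, but that only tests specificity. Even with normal baseline transmission, a muscle knockdown can block potentiation in low calcium yet permit it at physiological levels. She should record all four genotypes at 1.5 mM under two-electrode voltage clamp, with magnesium unchanged, and compare quantal content (mean evoked over mean miniature amplitude) with and without the GluRIIA mutation. Induction has already had its chance in the living larva, so recovery would point to calcium-sensitive expression. Until then, her claim about initiation is untested.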